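A physiological state can outlast the conditions that produced it. In isolated primate retina, for example, certain output neurons can respond more strongly to faint flashes in darkness after a spell of background light than before it. The light probably weakens a suppressive circuit, so restoring darkness does not restore the baseline.

Likewise, the yeast ADH2 promoter drives strong expression in cells raised on ethanol, but is weak in minimal-medium cultures that reach ethanol by exhausting glucose, possibly because protein synthesis is then limited. Neither "in darkness" nor "on ethanol" fully describes the cells.

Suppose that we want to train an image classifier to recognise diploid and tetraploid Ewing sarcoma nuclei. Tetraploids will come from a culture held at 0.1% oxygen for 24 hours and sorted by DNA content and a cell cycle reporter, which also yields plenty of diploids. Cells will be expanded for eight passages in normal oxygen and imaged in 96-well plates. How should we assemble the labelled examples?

Here a label assigned just after a stress must remain true weeks later. Yet returning cells to ordinary conditions need not return them to their former state. Normal oxygen is like the retina's second darkness, and diploids with different pasts may differ as the two yeast cultures do.

The form of the change has to be learned by observation. On evidence from one line, exposed diploids start with normal nuclei, but come to resemble their tetraploid siblings after six to ten passages, possibly through delayed cytokinesis failure. A classifier trained on these siblings would learn to call enlarged nuclei normal.

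Because sorting does not erase hypoxia's effects, take the diploid examples from a never-exposed culture, sorted alike and matched for passage. These cells keep their nuclear size. Measure each fraction after sorting, every few passages and at imaging, and assign labels only after DNA cytometry or chromosome counts at that passage. If exposed diploids must be included, image them early and verify their ploidy then.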